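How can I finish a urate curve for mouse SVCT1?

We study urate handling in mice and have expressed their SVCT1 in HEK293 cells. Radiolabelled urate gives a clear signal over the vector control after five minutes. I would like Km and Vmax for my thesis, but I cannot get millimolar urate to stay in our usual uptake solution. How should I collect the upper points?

Best answer: Run the whole curve at pH 10, after a quick validation. In a five-minute assay, mouse SVCT1 takes up urate about as well there as at pH 7.4.

That may seem unlikely. Urate's second pKa is near 10, so about half becomes dianion, and allowing for stressed cells would put your forecast below half of normal. However, that forecast assumes that transport tracks the bulk monoanion and peaks at neutrality. Neither is a safe assumption. Plan on roughly 100% activity.

1. Prepare Krebs–Ringer buffers at pH 7.4 and pH 10 with equal sodium. Put 20 mM CAPS in the alkaline one. Keep your normal buffering agent in the other, since CAPS hardly works at 7.4.
2. Run a time course and pick a point in its linear portion. Five minutes is a sensible first choice.
3. Give transporter and vector cells 10 µM labelled urate in each buffer, and check that they remain intact.
4. Calculate clearance as cellular counts per mg protein per minute, divided by counts per µL of medium. Subtract the vector value at the same pH.
5. Estimate the ratio of alkaline to neutral clearance with a confidence interval. The evidence for tolerance is thin enough to hide a modest change. If your ratio is far from one, stay at 7.4 and report clearance wherever urate is soluble.
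6. If it is close to one, test concentrations up to 1.5 mM at pH 10. Clearance in µL/mg/min times concentration in µM gives pmol/mg/min. Fit those rates to v = Vmax × S/(Km + S).

State the assay pH beside both constants in your thesis, and treat a Km near your top concentration as poorly constrained. Matching tracer uptake establishes only a similar Vmax/Km, and it does not prove that the dianion is carried. Cross-check by testing urate against ascorbate uptake at pH 7.4, where your other physiological experiments should also stay.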